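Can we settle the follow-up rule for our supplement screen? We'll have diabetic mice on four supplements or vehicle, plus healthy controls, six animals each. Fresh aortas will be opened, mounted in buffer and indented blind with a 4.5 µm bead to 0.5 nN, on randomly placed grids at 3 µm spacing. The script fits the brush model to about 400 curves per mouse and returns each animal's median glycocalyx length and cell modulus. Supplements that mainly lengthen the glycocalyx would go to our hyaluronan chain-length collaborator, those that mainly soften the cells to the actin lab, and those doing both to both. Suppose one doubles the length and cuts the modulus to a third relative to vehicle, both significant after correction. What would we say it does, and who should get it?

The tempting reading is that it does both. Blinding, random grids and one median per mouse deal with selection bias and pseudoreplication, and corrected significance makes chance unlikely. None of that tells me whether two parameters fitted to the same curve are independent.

Nor does it tell me that every curve has a brush to fit. What would the script return if the bead landed on bare endothelium? It has no option for an absent coat, so it would still supply a length and a modulus. I would expect a short length, but cannot work out the modulus error from the design.

Experimental findings on excised arteries, limited as they are, have to supply the rest. Their surface is a patchwork, and bare sites fit as a spurious short brush on a cell several times too stiff. A supplement that merely increased the covered area could therefore move both medians as you describe.

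I would say that it changes the surface mechanics, and send it to neither lab yet. Cluster the existing curves on log length and log modulus, treating the long, soft group as covered, and report each mouse's covered fraction. Take length only from covered sites, with their modulus from the deep fit, and use a shallow Hertz fit for bare ones. Confirm that two clusters really exist, and that covered-site moduli level off with depth, since an incompletely flattened brush could mimic softness. Longer covered sites earn the hyaluronan referral, and softer cells within a class earn the actin referral. Increased coverage alone is a separate outcome.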